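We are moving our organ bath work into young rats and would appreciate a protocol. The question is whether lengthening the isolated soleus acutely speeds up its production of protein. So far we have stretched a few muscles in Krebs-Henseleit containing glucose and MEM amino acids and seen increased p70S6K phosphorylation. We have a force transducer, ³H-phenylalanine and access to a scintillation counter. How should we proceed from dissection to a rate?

Phosphorylation and protein synthesis can respond differently to the same stretch, depending on the bath. Mouse EDL in supplemented Krebs-Henseleit can activate mTOR with no detectable increase in synthesis, whereas high-glucose DMEM allows both to rise. Your blots therefore cannot qualify your buffer. Start with DMEM, bearing in mind that the evidence is from one laboratory and rat soleus needs its own validation.

1. Place muscles in DMEM with 25 mM glucose at 37 °C, gassed with 95% O₂/5% CO₂. Use small muscles so oxygen can reach the core.
2. Determine optimal length for your preparation. The mouse EDL setting of about 13.5 mN passive tension may not transfer.
3. Equilibrate for 30 minutes, and supply fresh medium every 30 minutes thereafter.
4. Try 90 minutes of intermittent 15% stretch, with the opposite soleus remaining at optimal length.
5. Spend the final 30 minutes in DMEM with 10 µCi/mL ³H-phenylalanine and 2.7 mM phenylalanine, which means adding 2.3 mM to the 0.4 mM already present. Keep a sample of this medium.
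6. Rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, and wash the pellet at least five times.
7. Dissolve it in 0.15 M NaOH for one hour at 55 °C. Assay protein, and count both the dissolved pellet and the saved medium.
8. Calculate A/(B × t), where A is cpm per mg protein, B is medium cpm per nmol phenylalanine, and t is 0.5 hours. The result is in nmol per mg per hour.

Treat the first runs as a pilot that succeeds only if incorporation increases, and plan animal numbers from its effect and variance. In parallel muscles, also in DMEM, blot p70S6K Thr389 and 4E-BP1 Ser64, and check that 150 nM rapamycin abolishes their responses. Should only the blots respond, revisit the medium before deciding that soleus synthesis ignores stretch.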